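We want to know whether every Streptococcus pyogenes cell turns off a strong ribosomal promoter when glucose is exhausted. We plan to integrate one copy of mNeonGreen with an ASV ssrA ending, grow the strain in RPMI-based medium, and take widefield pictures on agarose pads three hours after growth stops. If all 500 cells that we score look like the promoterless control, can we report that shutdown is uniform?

Your claim would rest on the absence of a signal from a probe designed to disappear. Such probes are removed even while their gene is fully on, and a design that leaves plenty in one bacterium can leave next to nothing in another. A blank image then can't distinguish off from on.

In your experiment, cells that kept expressing would look much like those that had stopped. You would report uniformity whether or not it existed, and miss any active subpopulation.

ASV is the customary compromise in E. coli, but in S. pyogenes it leaves single-copy mNeonGreen almost invisible by widefield, even with a strong promoter. The reason for so large a loss is unknown. Use the LDD ending on the species' own full ssrA tag. Although often treated as stable, it allows about half the signal to disappear within three hours of a translation block, and the cells remain visible.

First confirm that growing cells clearly exceed your promoterless control. Then image at arrest and hourly afterward. Because decay during starvation may differ, split the culture at arrest and give half 100 µg/mL spectinomycin, provided the strain is susceptible. Matching single-cell distributions would support shutdown throughout the population, while a bright group found only in the untreated half would point to continued expression.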